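A little extra digitonin, a detergent, can turn partial inhibition of a transporter into complete inhibition. The inhibiting reagent attacks a site facing the cell's interior, and until the membrane is sufficiently opened, too little gets there.

Detergent also exposes a peptide that acid extraction misses in reactor cultures of leaky E. coli, where it is probably enclosed in membrane vesicles. Each low reading seems to say more about the wrapping than about the contents.

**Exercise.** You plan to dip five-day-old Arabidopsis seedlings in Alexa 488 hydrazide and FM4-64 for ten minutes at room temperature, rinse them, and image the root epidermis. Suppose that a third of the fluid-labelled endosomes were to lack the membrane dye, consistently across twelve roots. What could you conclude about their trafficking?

**Solution.** Any inference rests on a missing signal from behind a barrier, where failed delivery looks like true absence. The dyes correspond to the inhibitor or acid, and the root cell wall to the membranes. Unequal passage could produce single-labelled vesicles in every root, so consistency would not establish sorting.

Detergent would wreck trafficking, so use time and cold. In Chara, loading on ice removes most of the mismatch left by a short warm pulse, probably by letting both dyes arrive before uptake begins. Test this in roots with both dyes together for 45 minutes on ice, a cold wash and a 40-minute warm chase. Confirm recovery, and match the chase in warm-loaded controls. If the mismatch persists, load longer and check detection limits before proposing separate routes.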